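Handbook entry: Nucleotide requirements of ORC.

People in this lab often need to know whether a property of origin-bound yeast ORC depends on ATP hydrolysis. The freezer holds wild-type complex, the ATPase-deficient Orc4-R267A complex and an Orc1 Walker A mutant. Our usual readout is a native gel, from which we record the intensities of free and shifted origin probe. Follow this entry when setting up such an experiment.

1. Suppress hydrolysis by giving wild-type ORC ATPγS, which supports binding about as well as ATP does. This choice matters most. R267A appears healthy in mild footprinting assays, yet misses the approximately sevenfold ATP stimulation in shifts at 150 mM KCl and 0.3 mg/ml competitor.

2. Validate any mutant beside wild type with ATP, ATPγS and no nucleotide, because behaviour in another buffer may not transfer. Pretreat nucleotide-free mixes with apyrase to remove stray ATP.

3. Include the Walker A complex and a disrupted-site probe, which reveal ATP-independent and nonspecific binding respectively.

4. Quantify the single-ORC band as shifted/(shifted + free), and scale it to that gel's wild-type ATP lane, since gels vary.

5. Take each protein's plus-ATP to minus-ATP ratio. Stay below saturation so that a ratio around one really signals lost stimulation.

6. Treat defects seen in the mutant but absent from wild type with ATPγS as side effects of the substitution, since both conditions suppress hydrolysis.

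7. Check turnover in long incubations, because ATPγS is slowly cleaved. Avoid ORC-specific conclusions from it when Cdc6 or Mcm2–7 is present, because it inhibits them too.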